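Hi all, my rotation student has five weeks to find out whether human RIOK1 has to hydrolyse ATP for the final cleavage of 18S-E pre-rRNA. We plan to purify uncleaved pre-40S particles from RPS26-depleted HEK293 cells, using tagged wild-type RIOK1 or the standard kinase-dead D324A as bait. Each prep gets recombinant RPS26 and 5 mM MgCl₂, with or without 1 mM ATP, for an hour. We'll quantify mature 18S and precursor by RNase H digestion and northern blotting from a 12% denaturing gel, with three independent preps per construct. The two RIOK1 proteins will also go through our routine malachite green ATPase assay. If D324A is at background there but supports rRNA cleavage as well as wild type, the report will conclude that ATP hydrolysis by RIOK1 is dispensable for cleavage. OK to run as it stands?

My first worry is endogenous RIOK1 doing the work in the mutant prep. But the mutant is the bait, so recovered particles should have D324A in their RIOK1 site, which makes wholesale rescue unlikely. Mature 18S carried through purification would show up without ATP, and random degradation shouldn't give a discrete product of the right size on this gel. Neither seems a reason to change the plan.

What does one RIOK1 molecule have to do in each assay, though? In the cleavage tube it already sits on its particle, next to a single precursor, with abundant ATP and a whole hour. If hydrolysis is required, one event may be enough. In the malachite green well, it has to release enough phosphate to be seen. Assuming 1 µM enzyme, one turnover in an hour gives 1 µM phosphate, around a typical detection limit. So a protein could read as background while hydrolysing enough to process its particle.

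Could D324A retain that much activity? Losing the catalytic aspartate should slow it severely, but I can't equate that with zero, particularly when contacts with the particle might stimulate it. Purely for illustration, if hydrolysis limited cleavage and wild type fired once a minute, a mutant thirty times slower would still process about 86% of competent particles in an hour. Three preps might well fail to distinguish that from wild type. I don't know that the mutant behaves this way, but the proposed result would fit either answer.

Does leaving out ATP settle it? Full cleavage without ATP would argue against a need for added nucleotide. If ATP stimulates cleavage, however, I still can't tell binding from hydrolysis. For that I need a nucleotide that binds without being split, and I need to see rates before the reaction plateaus.

I'm confident the conclusion isn't secure as planned. I'd run the same preps with an added 1 mM AMP-PNP arm for both constructs, and sample at about 2, 5, 15 and 60 minutes. I'd call hydrolysis dispensable in this reaction only if D324A keeps pace early and AMP-PNP supports comparable cleavage. Failure with the analogue alone would leave the question open, since it may mimic ATP imperfectly.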